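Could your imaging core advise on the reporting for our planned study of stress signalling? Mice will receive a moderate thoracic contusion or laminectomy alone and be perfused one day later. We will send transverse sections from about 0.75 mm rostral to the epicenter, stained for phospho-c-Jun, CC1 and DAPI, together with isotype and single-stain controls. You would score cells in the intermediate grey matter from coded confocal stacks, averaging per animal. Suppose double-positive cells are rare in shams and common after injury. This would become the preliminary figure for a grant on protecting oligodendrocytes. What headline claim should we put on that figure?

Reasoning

The tempting headline is that contusion activates c-Jun in oligodendrocytes. Coded stacks and per-animal averages deal with scoring bias and inflated sample size. Isotype and single-stain controls address nonspecific binding and bleed-through, while confocal sectioning largely separates a neuron from its satellite oligodendrocyte. The double-positive cells would therefore probably be real.

Their identity, however, rests entirely on CC1. Although raised against APC, this antibody recognizes Quaking 7, an RNA-binding protein abundant in mature oligodendrocytes. Its selectivity depends on an expression pattern in healthy tissue, which injury need not preserve. If another cell type raised its Quaking levels under stress, it would stain authentically and pass every listed control. Shams could not expose the problem, since the change would occur only after contusion.

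The sampling site makes this a serious possibility. Intermediate grey matter 0.75 mm from the epicenter contains many damaged or axotomized interneurons, and nuclear phospho-c-Jun is a characteristic neuronal response at one day. Injured neurons acquiring CC1 reactivity would produce exactly the proposed result. Size would not reliably exclude small or shrunken neurons, and neither would absent NeuN, which can fade from neurons that are still present.

There is thus a substantial risk that many of these cells are neurons, although this panel cannot settle the matter. Before the grant relies on them, spare sections should be co-stained with SOX10 for oligodendrocyte lineage and with a neuronal marker such as HuC/D. Until then, the defensible headline is "Contusion increases phospho-c-Jun/CC1 double-positive cells in perilesional grey matter," with the legend stating that their lineage is unconfirmed.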